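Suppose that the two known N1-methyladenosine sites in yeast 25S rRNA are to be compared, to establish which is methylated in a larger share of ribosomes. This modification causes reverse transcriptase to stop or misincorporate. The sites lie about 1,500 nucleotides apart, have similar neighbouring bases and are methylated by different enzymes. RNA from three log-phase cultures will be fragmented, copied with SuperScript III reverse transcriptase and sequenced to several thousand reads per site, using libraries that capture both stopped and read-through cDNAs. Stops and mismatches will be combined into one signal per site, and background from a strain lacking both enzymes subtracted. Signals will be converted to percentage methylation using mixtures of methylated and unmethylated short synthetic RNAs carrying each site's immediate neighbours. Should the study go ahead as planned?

The first place you could lose signal is fragmentation, since heat and alkali rearrange N1-methyladenosine to N6-methyladenosine, which reverse transcriptase reads normally. That could lower both estimates, but the sites share a tube and the same chemistry, so it is unlikely to reverse their order.

The fragments then reach the enzyme carrying their native folding and other modifications. The site at position 645, for example, has ribose-methylated residues a few bases downstream. Stops caused by these features alone also occur in your double mutant, so subtraction largely handles them. It cannot correct any influence they have on how often the enzyme passes the methylated base, because the mutant has no methyl group there.

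Next, stopped and read-through cDNAs must both survive purification, ligation and mapping. A stopped cDNA extends only from the fragment's downstream end to the site, so its recovery depends on where the RNA broke. Folding and ribose methylation affect that breakage, and they differ between regions 1,500 nucleotides apart. Your short standards reproduce the immediate neighbours, which were already similar, and omit these wider differences. They could give two reassuringly similar curves while the real sites respond differently.

Would that be enough to matter? Suppose one site is 90% methylated, but its signal-bearing molecules are recovered half as efficiently as the calibration assumes. You would count 45 for every 10 unmodified molecules and report 82%, ranking it below a correctly measured site at 85%. Both sites are heavily methylated in normal yeast, so the true gap is probably small. Thousands of reads bring sampling error below one percentage point, but all three cultures would repeat the same bias.

I would not rely on the study as planned. I am fairly sure the calibration leaves a real risk of a false ranking, though I cannot predict its direction. Isolate each region by nuclease protection, measure its methylation by quantitative nucleoside mass spectrometry, and let that comparison decide.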